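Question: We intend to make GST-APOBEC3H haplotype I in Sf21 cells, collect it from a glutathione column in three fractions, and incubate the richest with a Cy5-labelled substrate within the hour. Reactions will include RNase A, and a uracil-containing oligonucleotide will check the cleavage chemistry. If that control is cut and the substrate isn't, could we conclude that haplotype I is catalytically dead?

Best answer: Your claim would concern the enzyme itself, while your measurement concerns what remains after purification. Whenever a protein can be disabled on its way to the tube, a blank has two explanations, and a control for the detection steps passes under both. Your uracil oligonucleotide vouches for glycosylase and alkali, but says nothing about what happened as the deaminase came off the column. You could end up declaring a functional variant dead.

GST-tagged haplotype I from insect cells can in fact go from plainly active on resin to undetectable after elution, so that conclusion would not follow. The observation is only qualitative, and since its cause is unknown, you cannot count on RNase or quick work to prevent it.

Test freshly washed beads instead. Add substrate to 100 nM in a 20 µL reaction containing 18 µL of 50% slurry, and mix for two hours at 37°C before processing the supernatant. Run E56A mutant beads as the negative control. To interpret a blank fraction, compare beads and eluate from one batch at equal protein amounts, where activity confined to the beads would implicate elution.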